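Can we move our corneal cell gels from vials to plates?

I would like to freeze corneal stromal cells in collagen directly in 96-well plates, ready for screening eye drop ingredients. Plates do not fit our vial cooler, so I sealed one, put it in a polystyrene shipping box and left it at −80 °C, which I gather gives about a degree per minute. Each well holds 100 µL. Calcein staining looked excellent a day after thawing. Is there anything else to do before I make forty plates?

You have changed both the insulation and the thermal mass, so your cooling rate is unknown. Even purpose-built coolers can vary about threefold in cooling time, and cells that glow with calcein on day one may still stall and die.

Fix logging probes rated for −80 °C in center and edge wells of a dummy plate at working volume. Pack and seal the box as planned, include any refrigeration, and log every one to five minutes until stable, for about four runs. Aim for roughly 30 minutes from −10 to −40 °C. If it is much quicker, add insulation or mass and retest. Then standardize plate count, starting temperature and freezer position, taking your minimum hold from the slowest run.

Next, compare a pilot plate with unfrozen gels from that batch, 24 and 96 hours after thawing. Look for steady viability, spreading, accumulating secretion such as IL-8, and rising total cells. Use density times gel volume, since collagen contracts. Evidence for this format is thin, so finish that pilot before making forty.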